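Placental alkaline phosphatase is used to reveal where an introduced gene is expressed in mice. Heat and an inhibitor should remove competing native enzymes, but something unidentified in kidney can resist both and masquerade as reporter. Whenever an inference depends on eliminating one source of signal, incomplete elimination gives the credit to another.

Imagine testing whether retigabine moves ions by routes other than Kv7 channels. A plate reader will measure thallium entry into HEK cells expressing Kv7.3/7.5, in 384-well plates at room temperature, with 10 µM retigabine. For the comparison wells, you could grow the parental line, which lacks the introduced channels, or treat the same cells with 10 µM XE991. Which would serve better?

One control omits the source, while the other merely restrains it and may leave some signal. XE991 is the counterpart of the heat treatment, and flux through unblocked channels could masquerade as a second route.

Choose the parental line. That XE991 dose can spare around half of Kv7.3/7.5 current, and retigabine can raise it above the untreated level, despite hardly rescuing Kv7.4. Evidence across labs is mixed, and thallium flux may behave differently, so check by titrating XE991 in both lines with retigabine present. A response that is absent from parental cells and shrinks as block deepens points to Kv7 itself.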